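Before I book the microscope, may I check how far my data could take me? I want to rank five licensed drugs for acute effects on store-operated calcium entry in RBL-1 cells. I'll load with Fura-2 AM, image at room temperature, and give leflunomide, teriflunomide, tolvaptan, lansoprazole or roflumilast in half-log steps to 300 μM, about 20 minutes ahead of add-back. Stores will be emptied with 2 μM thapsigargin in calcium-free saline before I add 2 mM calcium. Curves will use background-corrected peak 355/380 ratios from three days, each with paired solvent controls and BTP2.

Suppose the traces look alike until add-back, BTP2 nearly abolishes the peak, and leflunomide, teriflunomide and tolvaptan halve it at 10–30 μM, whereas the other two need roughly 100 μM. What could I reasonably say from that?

If I imagine this ranking proving wrong despite good solvent and BTP2 controls, I have to look for something the test drugs do themselves. Toxicity comes to mind at 300 μM. But membrane damage sufficient to halve the peak should also cause dye loss or disturb the baseline and thapsigargin release. Your traces match until add-back, and the stronger drugs act at a tenth or less of the top dose, so I find that unlikely.

Could the compounds absorb or fluoresce at Fura-2's wavelengths? They are present well before add-back, so an optical effect large enough to halve the response should also distort the earlier trace. Again, the matching traces argue against it, and the raw 355 and 380 signals offer an easy check.

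What those traces can't reveal is an indirect effect on entry. Depolarisation would reduce the driving force, and impaired mitochondrial calcium uptake could increase channel inactivation. Either could contribute appreciably at these concentrations, but entry would still be reduced, so this limits the mechanism I can claim and leaves the ranking standing.

I'd book the microscope. With those results, you could say that all five drugs acutely inhibit thapsigargin-evoked store-operated calcium entry in RBL-1 cells. Leflunomide, teriflunomide and tolvaptan have apparent IC50s of 10–30 μM for the peak ratio, making them roughly three to ten times more potent than lansoprazole and roflumilast. I'd order drugs within those groups only if the curves clearly separate. Claiming CRAC channel inhibition would need voltage-clamp recordings, and clinical relevance would need comparison with unbound plasma concentrations.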